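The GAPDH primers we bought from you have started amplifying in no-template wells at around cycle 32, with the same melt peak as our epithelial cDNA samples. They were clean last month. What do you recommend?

The likeliest cause is contamination with GAPDH amplicon or cDNA. A melt peak matching your samples points to the real product, as primer dimers usually melt lower. Since the primers were clean last month, it has probably entered a working solution or your setup area since then.

The quickest fix is to replace the water, primer working dilution and open master mix together. Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then wipe with water. Use filter tips, and set up with pipettes that never handle PCR products.

To find the source, run triplicate no-template controls with all fresh reagents, then swap each old reagent back in individually. Include one positive control, loaded last. If the signal follows one reagent, discard it. Similar Cq values in every blank suggest a shared reagent, whereas scattered positives suggest aerosols or splashing during loading.

If the fresh set still amplifies, repeat it at another bench with different pipettes. A signal that persists there implicates the primer stock, so replace it and send us the lot number, amplification plots and melt curves so we can look into it. For stubborn amplicon carryover, primers targeting a different region of GAPDH will sidestep it. A dUTP/UNG master mix helps prevent recurrence, though it won't remove earlier products made without dUTP.

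Your existing data are probably usable. If your samples come up at cycle 22 or earlier, a blank at 32 represents about 0.1% of their signal or less. Repeat any within about five cycles of the blank, and check the blanks for your other targets.

Once the controls are clean, freeze the primers in small aliquots and keep finished plates sealed and away from the setup area.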